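A few mismatched bases can make an RNA aligner split a read between neighbouring repeats, inventing an intron. The repeats occur in every sample, so the false junction can replicate. Any search for deviations can accumulate such artifacts, and repetition preserves those with a persistent source.

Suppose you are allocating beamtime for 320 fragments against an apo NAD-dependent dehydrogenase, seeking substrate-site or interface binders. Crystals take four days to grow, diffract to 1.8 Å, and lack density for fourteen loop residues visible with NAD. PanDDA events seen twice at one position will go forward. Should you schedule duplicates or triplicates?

This plan also trusts recurring deviations without asking how often blanks produce them.

| Role | Splicing | Screen |
|---|---|---|
| Reference | Genome | Average density |
| Persistent nuisance | Repeats | Mobile loops |
| False discovery | Intron | Ligand |

Loop events are likely to recur, so triplicates would give them more chances to qualify.

Settle the protein state first. Junctions are filtered afterwards, but these events can be prevented by co-crystallizing with saturating cofactor, even when apo crystals diffract well. Add 5 mM NAD before setting drops and confirm loop order after a mock soak. Give the first beamtime to about 40 solvent-only crystals and several fragment soaks. Once the loops are quiet, schedule the library, saving repeats for plausible ligands.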